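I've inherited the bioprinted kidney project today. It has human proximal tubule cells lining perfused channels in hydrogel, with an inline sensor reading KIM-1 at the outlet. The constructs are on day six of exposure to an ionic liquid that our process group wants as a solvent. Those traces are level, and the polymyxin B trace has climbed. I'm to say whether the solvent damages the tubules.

Most people would trust the control and clear the solvent. But polymyxin only proves its own injury triggers shedding. KIM-1 can stay level at ten times another compound's cell-killing dose. Examples are few, so I'll check ours.

I'll stain constructs from every group with calcein AM, ethidium homodimer-1 and Hoechst, count three random regions each, and compare 100 × (nuclei − dead cells) / nuclei against vehicle. I also need LC–MS/MS of parent and metabolites in inflow, outflow and lysates. Without preserved viability and demonstrated exposure, I can't call this negative.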